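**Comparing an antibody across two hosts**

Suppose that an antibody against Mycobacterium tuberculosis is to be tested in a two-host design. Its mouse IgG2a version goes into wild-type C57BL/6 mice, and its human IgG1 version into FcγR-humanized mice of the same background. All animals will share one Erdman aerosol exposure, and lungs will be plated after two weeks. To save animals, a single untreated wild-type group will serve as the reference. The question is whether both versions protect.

The humanized animals have no controls of their own, and they will be sampled just when the two hosts differ. Without any treatment, FcγR-humanized mice hold fewer lung bacteria than C57BL/6 mice two weeks after an Erdman aerosol, and they draw level by four weeks. A wild-type reference would therefore credit the human antibody with a difference that belongs to the mice. Even an inert antibody could look protective.

Give each host its own control group, and calculate protection within that host as the mean log10 lung colony-forming units (CFU) of controls minus that of treated animals.

The date also needs attention, because a low control burden can leave little room to show a real reduction. Two weeks serves for mouse IgG2a in wild-type animals, but should be adopted for humanized animals only when local counts support it. For the humanized groups, deliver about 18 CFU, inject 50 μg of antibody intraperitoneally one day before and ten days after exposure, and plate the lungs at about day 21.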